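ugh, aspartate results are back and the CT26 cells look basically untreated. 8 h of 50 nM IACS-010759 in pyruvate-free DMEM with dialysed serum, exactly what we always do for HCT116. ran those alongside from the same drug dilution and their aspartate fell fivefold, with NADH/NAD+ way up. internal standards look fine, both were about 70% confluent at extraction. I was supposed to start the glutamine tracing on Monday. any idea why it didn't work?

Most likely 50 nM just isn't enough for CT26. They're mouse cells, and IACS-010759 tends to be less potent against mouse than human complex I, so an HCT116 dose may leave enough respiration to sustain aspartate. Your HCT116 result and internal standards largely clear the drug, medium and measurement.

These are the possibilities, in order:

1. Complex I is only partly inhibited. A higher dose should fix it, but full blockade in mouse cells can take several micromolar. The requirement varies by line, so measure it in CT26.
2. CT26 is pumping the drug out. Suspect this if the dose response moves back with an efflux inhibitor such as elacridar.
3. Complex I is blocked, but CT26 maintains aspartate through another route or uses it more slowly. This is much less likely if their NADH/NAD+ was also flat. If the ratio rose, it becomes my first choice, and tracing is just the experiment you need.

Before Monday, measure oxygen consumption in CT26 with vehicle and 0.05, 0.15, 0.5, 1, 5 and 10 µM IACS in your usual medium formulation, with matched DMSO. Allow at least an hour, then add oligomycin, FCCP, and finally rotenone and antimycin A to define the floor. Choose the lowest dose that brings the FCCP rate down to it, since basal respiration can vanish before blockade is complete. Without a Seahorse, run the same series for 8 hours alongside 0.5 µM rotenone and measure NADH/NAD+ or the medium lactate to pyruvate ratio, plus aspartate if you can get instrument time. Include a high-dose well with 1 mM pyruvate, which should reverse an on-target aspartate drop. Needing micromolar drug doesn't itself imply off-target activity. You can check later that the dose spares Ndufs3 knockouts grown with pyruvate and uridine.

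If rotenone works and IACS doesn't, use rotenone or piericidin A for CT26. If neither lowers aspartate despite blocking respiration, you're looking at real compensation.

Monday is still realistic, so seed the tracing plates anyway, with spares for two doses. With uniformly labelled 13C glutamine, effective inhibition should lower M+4 aspartate and raise the M+3 aspartate and M+5 citrate fractions. Without a confirmed dose, I'd delay a few days.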